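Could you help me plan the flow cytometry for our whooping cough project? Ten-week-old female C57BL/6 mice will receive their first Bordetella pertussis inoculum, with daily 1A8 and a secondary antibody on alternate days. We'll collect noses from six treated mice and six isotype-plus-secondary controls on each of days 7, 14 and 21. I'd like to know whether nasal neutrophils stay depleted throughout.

Add Siglec-F to your panel and judge depletion for two populations. With this regimen, nasal Siglec-F+ neutrophils stay reduced over three weeks, while Siglec-F− neutrophils fall less reliably. One pooled number cannot tell you which remain. Labs have had differing results, so use these harvests to check the pattern yourself.

Ten minutes before euthanasia, inject 1.5 µg PE-conjugated anti-CD45 in 200 µl PBS intravenously to mark circulating cells. Stain surface markers, giving Siglec-F its own channel. Fix and permeabilise before staining Ly6G, because 1A8 will be covering the surface epitope. This staining is workable, though it has not been shown to beat alternatives.

Gate PE-negative CD11b+ Ly6G+ cells, divide them by Siglec-F, and record percentages and absolute numbers. Each subset's percentage depletion is 100 × (1 − treated mean count / control mean count), using controls from that day.

Fix a threshold for each subset now. A confidence interval that crosses it is inconclusive, and one wholly below it means inadequate depletion. Claim sustained depletion only if both subsets' intervals lie above their thresholds at all three harvests.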